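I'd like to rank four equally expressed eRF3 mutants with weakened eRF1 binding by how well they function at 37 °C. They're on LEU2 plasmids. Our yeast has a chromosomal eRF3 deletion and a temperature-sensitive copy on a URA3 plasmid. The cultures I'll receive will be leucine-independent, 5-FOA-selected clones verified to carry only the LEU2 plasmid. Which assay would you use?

Weak binders in a conditional strain make me ask whether an inactive protein is still occupying something. Drug-inhibited mTORC1, for example, stays on lysosomes and possibly keeps other proteins off them. Heat-inactivated eRF3 might likewise withhold eRF1 and make your mutants seem worse, and a resident that forms multimers can make mutants seem better. The evidence is inconsistent, so cells that retain such a protein call for a check after its removal.

Your clones, however, will have lost the only gene encoding it along with the URA3 plasmid. Each mutant will have eRF1 to itself, with no resident to compete or assist.

Ordinary growth assays will do. Spot tenfold dilutions of three clones per mutant at 37 °C beside the equivalent wild-type strain, use liquid doubling times to separate close scores, and rank the mutants directly.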